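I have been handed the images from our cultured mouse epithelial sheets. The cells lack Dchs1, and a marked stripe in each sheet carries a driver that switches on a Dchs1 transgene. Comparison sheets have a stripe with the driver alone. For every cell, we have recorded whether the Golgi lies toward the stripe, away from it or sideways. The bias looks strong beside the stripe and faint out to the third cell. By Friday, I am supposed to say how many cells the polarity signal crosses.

Most people would compare the two sets of sheets and report the farthest altered cell, which gives three. But that credits signalling with everything the transgene does. An overexpressing stripe might also distort the packing around it, shifting distant cells even if no signal could pass.

So I need to see what this transgene does when it cannot signal. Dchs1 binds Fat4, which means driving it in sheets lacking Fat4. Those sheets need their own baseline, because the two knockouts may start with different polarity.

First, I will request four matched cultures, using one construct throughout:

- A lacks Dchs1 and has driver plus transgene.
- B lacks Dchs1 and has the driver alone.
- C lacks Fat4 and has driver plus transgene.
- D lacks Fat4 and has the driver alone.

If space is short, C and D come before a wild-type positive control.

Next, I will assign distances from cell outlines, setting aside cells lying between two patches of source. With the files coded, I will calculate (toward − away)/(all cells, including sideways ones) for each distance and culture. I will start with five independent cultures per group and let their variance tell me how many more a faint effect needs.

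At each distance, I will estimate (A − B) − (C − D), with a confidence interval across cultures. The range is the farthest distance where the shift toward the stripe clearly exceeds the control's, provided the cells in between also respond.

Finally, I will confirm that cells touching the stripe in C are not clearly repolarised, since another partner could keep signalling alive. I will also check whether distant cells track their inner neighbours. If they shift regardless, that argues against relay.

The subtraction assumes similar side effects in both knockouts, and wide intervals would leave weak relay open. On Friday, I can only say that three cells may be an overestimate.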